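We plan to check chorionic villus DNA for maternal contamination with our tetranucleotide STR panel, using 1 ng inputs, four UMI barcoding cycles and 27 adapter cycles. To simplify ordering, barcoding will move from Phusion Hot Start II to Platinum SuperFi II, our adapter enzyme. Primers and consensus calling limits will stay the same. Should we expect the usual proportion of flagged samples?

A seemingly equivalent part is being swapped at the very start of amplification, beneath a fixed decision limit. Shared design features don't guarantee shared error rates, and the earliest errors are the hardest to vote away.

In your assay, a fetal allele that slips by one repeat during barcoding can match the mother's untransmitted allele. More slippage would mean more clean samples flagged.

Plan on roughly twice the stutter until you have measured it. These enzymes differ for reasons unknown, though both proofread and carry DNA-binding domains. The short barcoding step can sway even raw reads more than the adapter step, and consensus won't close the relative gap. Either retain Phusion, or run known single-source DNAs with both barcoding enzymes, leaving the adapter PCR alone, and set new limits locus by locus before testing villi.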